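An assay undercounts an event whenever its signal requires something more to happen.

Fungal geneticists often score cell fusion by counting colonies that inherit both parents' drug resistances. Mutants unable to merge their nuclei can fuse normally yet leave few colonies, probably because the fused cells stall or die.

Spectroscopists map a sugar's contacts with a protein by saturation-transfer NMR, which needs sharp spectral lines. A touching residue can broaden out of sight, probably by exchanging between bound and free states. In both fields, an unmet second condition resembles absence.

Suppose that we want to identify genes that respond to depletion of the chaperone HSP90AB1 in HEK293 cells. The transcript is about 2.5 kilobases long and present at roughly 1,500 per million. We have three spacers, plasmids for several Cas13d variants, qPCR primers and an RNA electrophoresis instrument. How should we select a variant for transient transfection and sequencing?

Picking the strongest variant that leaves a clean trace would impose a second condition too, and so underestimate unwanted activity. Bystander RNA cutting corresponds to fusion or contact, and visible rRNA breakdown to colony growth or sharp lines. The match is logical, not mechanistic. Undetected cutting would exaggerate the response to chaperone loss.

Which variant to prefer must be learned separately. With abundant targets, DjCas13d can alter hundreds of genes despite intact-looking rRNA, while hfCas13d usually achieves comparable depletion with far fewer changes. This target's abundance therefore calls for hfCas13d, with the best of the three spacers. Findings are mixed across laboratories, so co-transfect an untargeted fluorescent reporter and compare targeting with non-targeting guides after 24 to 48 hours. Investigate any reproducible loss before sequencing.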